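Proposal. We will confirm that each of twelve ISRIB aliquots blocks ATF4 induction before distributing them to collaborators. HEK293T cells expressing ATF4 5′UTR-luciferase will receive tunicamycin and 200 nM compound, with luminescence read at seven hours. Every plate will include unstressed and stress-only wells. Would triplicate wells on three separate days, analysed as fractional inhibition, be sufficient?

Review. Light output is standing in for a protein here, and no number of replicates would help if the two disagreed. That risk arises when a reporter is taken beyond the conditions where it tracks its target. Under cysteine/methionine starvation, for example, ISRIB can silence this one while ATF4 only partly declines, possibly owing to weak reporter induction.

Your only stress is tunicamycin, however, and in these cells at this dose both readouts are essentially blocked. The design is sufficient. Calculate inhibition against each plate's own controls, average the triplicates, and treat the three days as your independent replicates.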